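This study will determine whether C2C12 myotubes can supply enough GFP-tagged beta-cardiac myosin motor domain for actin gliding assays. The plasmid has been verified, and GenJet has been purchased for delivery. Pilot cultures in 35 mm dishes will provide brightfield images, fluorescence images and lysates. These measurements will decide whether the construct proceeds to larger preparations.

A hasty analysis could reject a sound construct because the manufacturer's suspension transfection had left rounded cells and sparse, dim myotubes. We will therefore judge expression only in cultures transfected as intact monolayers at about 95% confluence.

Complexes of 2 µg plasmid and 8 µL GenJet will form in 200 µL serum-free DMEM for 15 minutes at room temperature. Each drained dish will receive 200 µL serum-free DMEM for coverage, followed by the complexes. After 20 minutes at 37°C, we will add 2 mL warm growth medium. Cultures will be rinsed 3.5 hours later and moved to differentiation medium containing 2% horse serum and 1 µM insulin, renewed daily.

Fusion will be assessed first, in brightfield. We will then score five random fields at fixed settings as fluorescent area multiplied by total intensity, with Western blot confirmation. Because the timing has limited support, a time course will test day 7 as the harvest date. Scale-up will assume a highly variable yield near 0.25 µg per 60 mm dish, with perhaps half the motors inactive.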